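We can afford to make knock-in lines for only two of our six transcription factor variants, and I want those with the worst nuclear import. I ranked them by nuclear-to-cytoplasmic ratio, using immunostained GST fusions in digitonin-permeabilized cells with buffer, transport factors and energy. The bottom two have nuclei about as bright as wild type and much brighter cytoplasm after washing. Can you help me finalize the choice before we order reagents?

Your lowest scorers have normal nuclear brightness, so their ranking comes from wash-resistant cytoplasmic signal. They may simply stick more to cell remnants. Before ordering, rerank every variant against wild type with 0.01% Triton X-100 during transport, which can curb sticking without opening nuclei. Include unblocked and 1% BSA reactions, because Triton's slight advantage rests on sparse evidence. Don't settle for 0.1% BSA. Confirm that, without extra permeabilization, a PARP antibody stays out of the incubated nuclei but enters after 0.25% Triton. Then choose using the cleanest condition that passes.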